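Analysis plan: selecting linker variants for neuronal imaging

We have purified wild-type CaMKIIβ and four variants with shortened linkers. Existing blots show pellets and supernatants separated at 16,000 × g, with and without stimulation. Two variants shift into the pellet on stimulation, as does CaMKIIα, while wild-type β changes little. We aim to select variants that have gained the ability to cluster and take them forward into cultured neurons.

Selection will wait until the wild-type reference has been remeasured. Induced β clusters are largely missed at 16,000 × g, so an apparent gain of clustering could merely reflect clusters that sediment faster. The α control cannot exclude this.

All stocks will be pre-cleared at 100,000 × g for 45 min at 4 °C. Equal volumes of induced and non-induced reactions, at 0.5 µM kinase, will then be spun at 100,000 × g for 30 min at 4 °C. Parallel reactions will be spun at 16,000 × g, with α as the positive control.

For each protein and force, we will report pellet/(pellet + supernatant) in both conditions and the ratio between them. If controls mostly pellet, we will recheck the stock and shorten the spin.

An increase at both forces will indicate large clusters. An increase only at the higher force will suggest smaller or less dense ones, although pelleting does not measure size directly. If wild type responds at high speed, variants will be selected for altered clustering, and none will be described as having newly acquired it.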